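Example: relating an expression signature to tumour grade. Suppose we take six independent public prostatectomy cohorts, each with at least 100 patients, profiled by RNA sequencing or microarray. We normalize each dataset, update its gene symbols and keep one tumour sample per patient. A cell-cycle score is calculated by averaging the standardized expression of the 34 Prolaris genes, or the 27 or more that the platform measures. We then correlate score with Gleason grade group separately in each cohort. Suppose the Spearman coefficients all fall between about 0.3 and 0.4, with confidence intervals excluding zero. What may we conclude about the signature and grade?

One thing to consider is whether a score built from 27 genes measures the same thing as one built from 34. For the missing genes to matter, they would need to carry substantial information that the others lack. Cell-cycle genes rise and fall together, and standardizing them prevents any one from dominating. With a typical pairwise correlation of roughly 0.4 to 0.5, the reduced and full averages would correlate at about 0.99. Losing up to seven should therefore barely change the patient rankings, and analysing cohorts separately keeps platform offsets from creating the association.

Tumour content could also contribute, since higher-grade samples may contain less benign tissue and stroma. To explain the whole result, it would have to track both grade and score strongly, with correlations of roughly 0.6 with each, in all six cohorts. Some contribution is plausible, but greater proliferation in higher-grade cancer is the likelier main explanation, and the association of the bulk tissue score with grade would hold either way.

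You may conclude that the cell-cycle score has a modest, reproducible positive association with Gleason grade group across these cohorts and platforms. Coefficients of 0.3 to 0.4 correspond to roughly 9 to 16% of rank variance shared, so higher-grade tumours tend to score higher, with considerable overlap between grades. The score is therefore no substitute for grade, and whether it adds prognostic information would need outcome analysis adjusted for grade.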